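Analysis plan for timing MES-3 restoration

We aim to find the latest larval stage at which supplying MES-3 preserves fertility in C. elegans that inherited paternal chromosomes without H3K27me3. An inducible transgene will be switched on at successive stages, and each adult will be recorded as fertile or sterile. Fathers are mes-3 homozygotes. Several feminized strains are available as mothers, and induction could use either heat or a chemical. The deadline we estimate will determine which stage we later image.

A rescue deadline can be estimated only if uninduced animals are sterile, so the mothers will be mes-3(bn35)/hT2-GFP; fem-2(b245ts). Both mutations are reportedly needed for the sterility. With another feminized strain, fertility at every stage could masquerade as very late rescue.

We will shift L4 grandmothers from 15 °C to 24 °C and select GFP-positive daughters that yield no self-progeny. Homozygous fathers and their heterozygous control brothers will grow at 15 °C, as will all cross progeny from fertilization onward. Chemical induction will let us keep that temperature, which is known to work although not proven essential.

Before analyzing timing, we will require high sterility with unmarked sperm and low sterility with marked sperm in three independent uninduced crosses. Heterozygotes should also be mostly sterile, since one zygotic copy protects only modestly. If they are fertile, we will check maternal genotype and temperature records, and run the transgene-free cross in parallel, before invoking zygotic activity.

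For each stage and offspring genotype, rescue will equal the uninduced sterile fraction minus the induced fraction. Any deadline will be reported as specific to these mothers and temperatures.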